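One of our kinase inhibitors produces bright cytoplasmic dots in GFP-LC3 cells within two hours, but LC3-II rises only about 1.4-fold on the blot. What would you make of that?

My best bet is a real, modest accumulation of autophagosomes. Those results are compatible, since concentrating a little GFP-LC3 into dots is striking by eye, and blots are only semiquantitative. I'd consider three explanations.

1. Clearance may be slowing. Many kinase inhibitors are lipophilic weak bases that accumulate in lysosomes, and they can also drive LC3 onto endolysosomal membranes. Vacuoles and a later rise in p62 would fit.
2. Autophagy may be induced, with turnover keeping LC3-II low. Falling phospho-S6K would point to mTORC1 inhibition.
3. The dots may be fluorescent compound or reporter aggregates. Image treated parental cells for the former, and use the nonlipidatable G120A reporter for the latter.

Check the parental cells first, since that takes an afternoon. Then run vehicle, inhibitor, 100 nM bafilomycin A1 and both together for two to four hours, with 250 nM Torin 1 as a positive control. Quantify endogenous LC3-II against a loading control over three experiments, using a 15% gel and PVDF.

More LC3-II with the combination than with bafilomycin alone supports induction, while no further rise suggests impaired clearance. If that's ambiguous, use mCherry-GFP-LC3, where extra red-only dots indicate delivery to acidic lysosomes. Before crediting the intended kinase, see whether an unrelated inhibitor or a knockdown does the same.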